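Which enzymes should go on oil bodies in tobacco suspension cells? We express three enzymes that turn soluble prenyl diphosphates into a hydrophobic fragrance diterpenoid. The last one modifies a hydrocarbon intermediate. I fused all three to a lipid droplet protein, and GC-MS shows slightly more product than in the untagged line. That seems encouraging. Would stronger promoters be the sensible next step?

First find out whether one fusion beats your triple. Proteins anchored on droplets apparently compete for room, so your small gain could conceal a much larger one. Make lines with just one enzyme tethered, beginning with the last, since its substrate is the oiliest. If possible, point it toward the oil in one line and toward the cytosol in another, as direction can affect yield. Add further fusions only if they help independently. The evidence is thin, and co-anchoring can do fine in plants, so settle it by measuring combinations alongside your strongest single-fusion line.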